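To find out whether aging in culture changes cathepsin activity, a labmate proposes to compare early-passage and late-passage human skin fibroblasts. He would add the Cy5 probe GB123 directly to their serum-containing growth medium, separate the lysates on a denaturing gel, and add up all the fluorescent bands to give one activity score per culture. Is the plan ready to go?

The scoring needs changing, because surviving denaturation does not prove that a band reflects activity. With serum-grown glioblastoma cells, both GB123 and GB125, its analog lacking the reactive group, strongly label a protein near 66 kDa that seems to be albumin. Adding that band inflates the score. Fibroblasts may behave similarly, so he should label matched cultures with each probe and run them in neighboring lanes. Anything strong in both is background. He should then compare passages using each cathepsin band separately, choosing the much smaller species that vanish after cathepsin inhibitor pretreatment.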